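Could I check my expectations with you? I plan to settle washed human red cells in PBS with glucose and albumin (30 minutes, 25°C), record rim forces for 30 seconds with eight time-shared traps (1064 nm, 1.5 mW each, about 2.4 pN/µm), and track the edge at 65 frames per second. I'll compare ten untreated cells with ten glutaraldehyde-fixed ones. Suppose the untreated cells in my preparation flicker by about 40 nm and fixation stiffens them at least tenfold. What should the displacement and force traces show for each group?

The expected force follows from trap stiffness multiplied by edge displacement. Taking 40 nm as the root-mean-square flicker gives about 0.1 pN. For roughly thermal motion, amplitude scales with the inverse square root of stiffness, so tenfold stiffening gives about 13 nm and 0.03 pN. Losing any metabolically driven motion would lower these further.

The traps could restrain the motion being measured. A 40 nm thermal fluctuation implies an effective membrane stiffness of roughly 2.6 pN/µm, comparable to that of one trap. If the full trap stiffness acts on the rim, a free amplitude of 40 nm would fall to roughly 29 nm, while fixed cells would stay near 12 nm. This narrows the contrast, but erasing it would require traps about as stiff as the fixed membrane or stiffer, at least ten times the stated value.

Laser damage is unlikely to matter. Haemoglobin absorbs weakly at 1064 nm, and 12 mW in total should cause only a few tenths of a degree of warming during the brief recording.

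Untreated cells should therefore show irregular fluctuations of roughly 30 to 40 nm and 0.07 to 0.1 pN about their means. Fixed cells should show much flatter traces, at roughly 13 nm and 0.03 pN or less, possibly reaching the instrument's noise floor. Both displacement and force fluctuations should fall with fixation, because the stiffer rim moves less within the traps.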